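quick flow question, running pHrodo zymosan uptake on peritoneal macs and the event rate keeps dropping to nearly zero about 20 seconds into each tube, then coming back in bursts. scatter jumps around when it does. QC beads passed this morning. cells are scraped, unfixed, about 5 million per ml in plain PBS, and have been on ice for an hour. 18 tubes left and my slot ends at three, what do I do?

Your cells are most likely clumping and intermittently blocking the sample line. Scraped macrophages are sticky, and the damaged ones release DNA that holds clumps together. Take the tube off now so you don't lose more sample, then clear the line and filter the rest.

Prime or backflush twice, then run 10% bleach or the facility's cleaning solution for three to five minutes on high, followed by water for the same time. Check that the sheath tank has fluid and is properly closed, and that the waste isn't full.

While that runs, dilute each sample to 1 to 2 million per ml with cold PBS containing 2 mM EDTA and 2% FBS or 0.5% BSA. Plain PBS will do if finding those would eat your slot. Use the same buffer at about pH 7.4 throughout, since pHrodo is pH sensitive, and keep the tubes dark and on ice. Pipette each through a 35 to 40 µm strainer just before loading, or 70 µm if that's all you have.

Run beads for a minute before going back to samples. If they're steady, try your least precious tube at low to medium speed, watching scatter against time. If the beads also stutter, there's still a blockage or air in the system, so vent the sheath filter, check the tube seal if it's a pressurised instrument, and call the facility staff straight away.

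Allow about 45 minutes for cleaning and all 18 tubes. If that's too tight, collect 5,000 macrophages per tube, running the controls and one replicate of each condition first. Ask for extra time or another instrument rather than fixing the leftovers, because fixation collapses the pH gradient you're measuring.

Rerun the affected tubes if you can. Otherwise, gate on the stable stretch of the time plot and flag those files, as clumping may have selectively removed the most heavily loaded cells.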